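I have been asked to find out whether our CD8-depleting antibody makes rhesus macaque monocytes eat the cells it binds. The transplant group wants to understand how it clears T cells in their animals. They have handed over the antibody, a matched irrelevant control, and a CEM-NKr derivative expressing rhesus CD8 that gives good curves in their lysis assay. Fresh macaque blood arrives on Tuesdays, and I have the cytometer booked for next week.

Before planning the plate, I need to ask whether a monocyte can get around this target. The lysis curves cannot tell me, because a killer cell only has to touch its victim. CEM cells are bigger than monocytes, and they can give no measurable uptake even when coated with a good antibody. I could end up reporting that the antibody does nothing when the fault lay with my target. Primary T cells are smaller, so I will take my targets from Tuesday's blood.

1. I will isolate CD8+ T cells by negative selection, confirm that the antibody binds them, and load them with a tracking dye. Monocytes get a different dye.
2. Each well gets 30,000 targets and antibody for 30 minutes at 37°C. I will begin with 0.05–1 µg/mL, with matching irrelevant-antibody wells and wells without antibody.
3. I will add 90,000 monocytes and wait three hours. Specific uptake may not show before two, so an early blank means little.
4. After washing, I will stain surface CD3 and fix. A monocyte event with exposed CD3 has a T cell stuck outside and should not count.
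5. I will draw the target-dye gate from the wells without antibody. Specific phagocytosis is the percentage of monocytes in that gate with test antibody minus the percentage with irrelevant antibody.
6. I will image some positives to see whether they contain whole cells or just fragments.

These amounts are borrowed from human cells, so a pilot titration and time course come before the main run. The evidence against the line is also thin: size has not been isolated as the cause, and other labs have had mixed results. I will check by including the CEM derivative beside the primary cells in that pilot. Unless it performs comparably, I will not trust a negative from it.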